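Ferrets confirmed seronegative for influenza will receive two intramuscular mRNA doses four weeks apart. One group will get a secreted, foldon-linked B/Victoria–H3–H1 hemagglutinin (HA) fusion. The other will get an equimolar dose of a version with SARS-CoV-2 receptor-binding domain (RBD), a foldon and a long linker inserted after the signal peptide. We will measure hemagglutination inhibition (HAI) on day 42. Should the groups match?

Comments. Earlier influenza exposure often clouds ferret serology, but the entry screen covers that.

The insertion makes two changes at once, adding a domain and displacing another from the front of the chain. A displaced domain keeps its sequence but may fold differently once its starting end is attached to something.

Here RBD displaces B HA. In mice this reduces HAI against B and H3, despite foldons and generous spacing, possibly because B HA needs a free N-terminus. That rests on one B strain, and in ferrets it is only a suspicion. I would anticipate lower B and perhaps H3 titers, which could be misread as unavoidable interference between influenza and coronavirus antigens. The better default is B HA first, with additions at the C-terminus.

1. Make signal peptide–B–H3–H1–RBD the main candidate, retaining the foldon junctions.
2. Confirm full-length secretion of every construct.
3. Keep the HA-only control and, if numbers allow, the RBD-first group, which will test whether position matters in ferrets.
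4. Measure HAI against all three strains, and report each geometric mean ratio to the control with its confidence interval.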